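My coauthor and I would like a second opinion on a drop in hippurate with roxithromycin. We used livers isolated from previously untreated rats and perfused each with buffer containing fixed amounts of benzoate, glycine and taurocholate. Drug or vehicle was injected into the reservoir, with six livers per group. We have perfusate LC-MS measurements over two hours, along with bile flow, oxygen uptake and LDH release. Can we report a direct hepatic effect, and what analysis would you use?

A hasty appeal to gut bacteria would misattribute this result and send you after controls you don't need. That concern belongs to intact animals dosed repeatedly, in which injected roxithromycin reaches the intestine and can lower plasma hippurate and secondary bile acids. Your livers first met the drug after isolation, and you supplied the benzoate yourselves. No gut community lies between treatment and readout, so the usual comparison with vehicle is right.

1. Convert hippurate concentrations to cumulative amounts, allowing for reservoir volume and the samples withdrawn.
2. Fit a slope over the linear period for each liver, and divide by liver weight.
3. Compare these formation rates between groups with Welch's t-test, counting each liver once. Report the difference and its 95% confidence interval.
4. Examine bile flow, oxygen uptake and LDH release to see whether any reduction accompanies general loss of liver function.

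If the rate is lower with roxithromycin, report a direct hepatic effect at that concentration. Identifying whether uptake, glycine conjugation or export is responsible would take further work.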